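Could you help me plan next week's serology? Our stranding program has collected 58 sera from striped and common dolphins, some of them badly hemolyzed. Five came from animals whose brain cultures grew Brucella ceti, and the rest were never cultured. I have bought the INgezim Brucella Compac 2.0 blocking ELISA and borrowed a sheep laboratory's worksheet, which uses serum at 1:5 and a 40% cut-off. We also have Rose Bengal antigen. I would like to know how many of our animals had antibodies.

Most people would first run the sheep worksheet unchanged, since a blocking ELISA accepts serum from any species. With dolphins, expect that to turn something like one in four or five true negatives positive. Concentrated serum probably obstructs the kit's antibody in ways unrelated to Brucella exposure, and the plate reader cannot tell the difference. Moving to 1:10 only reduces the problem.

Rewrite the worksheet for 1:20 in the well, which is 5 µL serum plus 95 µL diluent, and leave the cut-off at 40%. Then confirm that it works in your hands.

1. Make your five culture-confirmed sera the positive panel.
2. Ask aquaria for a few dozen sera from previously seronegative dolphins that have had neither wild contact nor illness suggesting brucellosis. Your other 53 animals cannot fill this role, because their status is unknown.
3. Test each reference serum in paired wells at 1:5, 1:10, 1:20 and 1:40.
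4. Convert optical density (OD) to percent inhibition with 100 × (1 − sample OD / negative control OD), and graph both groups at every dilution.
5. Reject any dilution that makes a known negative positive. From those left, keep whichever catches the most confirmed cases. Watch 1:40 closely, because real positives can begin to disappear there.
6. Try that setting on another network's reference sera if you can, then run your unknowns and report confidence intervals.

Do not let Rose Bengal veto the ELISA. It misses some infected dolphins and will be unusable on your most hemolyzed tubes. Antibodies show only exposure, so send any stored cerebrum or cerebrospinal fluid from reactors for culture and PCR.

Call the setting provisional when you write it up. The evidence behind 1:20 is thin, five positives cannot pin down sensitivity, and clean aquarium sera may behave differently from your carcass samples.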